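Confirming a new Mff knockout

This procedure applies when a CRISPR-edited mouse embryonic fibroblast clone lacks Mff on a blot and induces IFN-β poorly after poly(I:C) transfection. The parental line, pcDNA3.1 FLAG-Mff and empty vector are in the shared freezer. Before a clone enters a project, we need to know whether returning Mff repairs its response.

1. Transfect wild-type Mff without selection, because stable expression can cause excessive phosphorylation at its inhibitory AMPK site and prevent rescue.
2. Stimulate about 24 hours later and measure IFN-β mRNA after eight hours. Include empty-vector and unstimulated controls, because DNA itself can induce interferon.
3. Compare phosphorylated-to-total Mff with parental cells, because expression and fission can both return without antiviral function. Evidence is sparse, so always run this blot.
4. Choose S146A for permanent lines, since it escapes this inhibition, although it sacrifices normal metabolic regulation.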